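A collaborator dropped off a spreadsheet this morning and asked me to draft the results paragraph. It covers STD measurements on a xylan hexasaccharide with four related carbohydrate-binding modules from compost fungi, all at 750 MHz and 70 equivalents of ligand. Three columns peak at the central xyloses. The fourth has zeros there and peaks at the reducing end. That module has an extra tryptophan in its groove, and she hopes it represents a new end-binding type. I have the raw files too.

What do those zeros stand for? The spreadsheet can't tell me whether there was a peak to integrate. Stacking on tryptophan could shift the central protons a long way, and exchange could then smear them out despite the excess ligand. The reducing end would win by default.

Before writing, I'll get a spectrum of the bare hexasaccharide in her buffer, at her field and temperature. Then I'll check all four off-resonance spectra against it, peak by peak, for height and width, rerunning them unfiltered if necessary. Signals broad even without protein tell me nothing.

Should the central xyloses collapse only with protein, I'll delete that whole column. My paragraph will say that their STD was unmeasurable, that broadening suggests they are involved, and that the reducing end also receives saturation. That would be no case for a switch to end binding.

Should they remain sharp, the zeros mean no contact detected. I'll keep normalized (I_off − I_on)/I_off values only for modules free of marked selective broadening.

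I can't get distances from broadening, and I'd want to see extra ligand narrow those lines before feeling confident.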